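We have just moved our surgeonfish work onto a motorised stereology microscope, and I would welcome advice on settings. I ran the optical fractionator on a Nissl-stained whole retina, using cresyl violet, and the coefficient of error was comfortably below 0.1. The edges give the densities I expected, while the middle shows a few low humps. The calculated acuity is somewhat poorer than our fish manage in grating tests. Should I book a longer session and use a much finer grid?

Your counts arise in two stages: dye reaches cells through the retinal surface, and the microscope samples whichever cells became visible. The coefficient of error describes only the sampling. If thick vitreous remained along the central meridian, a continuous streak could appear as humps two or three times too low, with the edges unaffected. A finer grid would measure that undercount more precisely.

Behavioural acuity usually falls below anatomical acuity, so your mismatch adds to the suspicion, although it does not establish the cause.

Drive the stage back to your central sites and alternate with edge sites, keeping the lamp constant. Keep sites with strongly coloured cells, however sparse, and mark faint ones as unmeasured. If those lie on the likely streak, set this acuity aside. It is not even an upper limit.

Then take a spare eye, clean off the vitreous without damaging the cell layer, and check the meridian again before mounting. Once the centre stains as well as the edges, count around 200 sites and halve the grid size at the peak. Believe the humps only if evenly stained retinas keep showing them.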